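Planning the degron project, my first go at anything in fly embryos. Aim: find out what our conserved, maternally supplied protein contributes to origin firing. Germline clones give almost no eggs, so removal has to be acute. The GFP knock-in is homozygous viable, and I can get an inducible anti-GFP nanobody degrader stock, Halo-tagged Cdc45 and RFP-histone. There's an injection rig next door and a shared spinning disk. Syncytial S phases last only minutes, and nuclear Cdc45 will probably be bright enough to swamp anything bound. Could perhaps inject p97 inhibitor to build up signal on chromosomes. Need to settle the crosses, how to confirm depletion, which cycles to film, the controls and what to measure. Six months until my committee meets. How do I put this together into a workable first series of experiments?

Establish depletion first, since everything depends on it. Spend two months building mothers homozygous for the knock-in and carrying the degrader, Halo-Cdc45 and RFP-histone, checking insertion chromosomes before crossing. Everything must be supplied maternally, and induction must work without transcription. If yours doesn't, inject degrader mRNA early, allowing time for translation.

Meanwhile, practise injecting a far-red Halo ligand and filming cycles 11 to 13, when nuclei are cortical, with small stacks every 10 to 15 seconds at constant temperature.

In month three, measure GFP loss after induction, aiming for 90%, and confirm by blotting staged embryos. Controls should include uninduced embryos, induced degrader with untagged target, vehicle injection, and geminin injection to block licensing and define background.

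Use months four and five for about 15 embryos per condition. Measure Cdc45 on chromosomes in late anaphase and telophase, before import swamps it, along with residual GFP, interphase length and bridges. Score the first cycle after depletion, since later defects may be secondary, and treat each embryo as one replicate.

Pilot the p97 inhibitor, but keep it as supporting evidence, because it may disrupt mitosis and retained signal also depends on fork progression. If early recruitment is too faint, try aphidicolin to hold newly fired helicases, or longer exposures with sparse Halo labelling to pick out bound molecules. Leave month six for repeats.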